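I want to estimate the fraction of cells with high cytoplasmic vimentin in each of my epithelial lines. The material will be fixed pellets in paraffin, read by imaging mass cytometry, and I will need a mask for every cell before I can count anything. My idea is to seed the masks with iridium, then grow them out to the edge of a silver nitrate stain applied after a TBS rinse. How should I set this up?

My fractions depend on those masks, and silver could put nonsample material into them. In pellet sections like mine, iridium, TBS and then 10 µM silver nitrate give flakes containing both metals, so my seeds and my edges could both be misled. Seeing silver throughout the cells wouldn't exclude that. I don't actually need silver, so I'll drop it. I'll scale my well-stained membrane and cytoplasmic channels to 0–1 between their 0.5th and 99.5th percentiles, average them, and segment on that image plus iridium before scoring vimentin.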